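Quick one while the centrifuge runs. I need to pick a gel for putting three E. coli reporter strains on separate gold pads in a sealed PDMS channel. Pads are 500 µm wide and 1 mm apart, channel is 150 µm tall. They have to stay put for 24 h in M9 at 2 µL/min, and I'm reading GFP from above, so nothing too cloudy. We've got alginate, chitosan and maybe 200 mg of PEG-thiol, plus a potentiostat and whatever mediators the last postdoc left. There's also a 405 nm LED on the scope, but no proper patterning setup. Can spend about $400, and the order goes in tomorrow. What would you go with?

I'd use the PEG-thiol, electrodeposited with ferrocenedimethanol. It's clear, anchors to gold and forms at whichever pad you switch on, so you need no optical patterning. Alginate tends to loosen as M9's phosphate strips its calcium, and chitosan is cloudier and harder on the cells. Your 200 mg makes 4 mL of mix, enough for dozens of small fills, provided it's multi-arm, since linear PEG-thiol won't form a network this way.

Start with 50 mg/mL freshly dissolved PEG, 5 mM mediator and washed cells at OD600 1 to 2 in phosphate buffer at pH 7 to 7.4. Don't stretch the mediator by diluting it and running longer, since at about 2 mM or less you can get current with little gel, probably because the cells divert the oxidized mediator. Fill the channel, stop the flow, and hold one pad at +0.7 V versus Ag/AgCl for 30 to 60 seconds with the others disconnected. Aim for 30 to 50 µm so medium passes easily overhead. Flush gently with at least ten channel volumes, plus the tubing volume, then repeat with the next strain. If there are no reference and counter electrodes on the chip, put them at the outlet so bubbles stay out of the channel.

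Tomorrow, order ferrocenedimethanol unless you find a good bottle, and a miniature Ag/AgCl reference if you lack one. Put the remainder toward fresh 4-arm PEG-thiol of 5 to 10 kDa, since old stock oxidizes. If you can, try one cell-free drop on spare gold today. A gel that survives rinsing means you can skip buying PEG.

Before the real experiment, do a 24 hour flow test with a fluorescent strain beside a nonfluorescent one. That reveals both carryover during loading and escape as the cells grow. If they spread, lower the cell loading or carbon supply and deposit a brief cell-free layer on top.

If the disulfide gel itself won't last, fall back on PEG-norbornene with your thiol and LAP photoinitiator, using the 405 nm LED with the field diaphragm closed down over one pad. Those crosslinks are more durable, but the reagents could take your whole budget.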